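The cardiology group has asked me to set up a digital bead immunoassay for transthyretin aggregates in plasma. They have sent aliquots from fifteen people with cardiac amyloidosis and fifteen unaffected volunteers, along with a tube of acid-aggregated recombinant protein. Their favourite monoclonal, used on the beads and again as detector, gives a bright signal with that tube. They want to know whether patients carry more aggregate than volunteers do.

Healthy transthyretin is a tetramer, and plasma is full of it. Using one antibody twice excludes monomers, but a tetramer can sit on the bead with spare epitopes for the detector. I would expect the volunteers to read high too, burying any difference.

I need a capture antibody that binds every conformation and a detector whose epitope is exposed only by unfolding. That design comes from plasma p53, so for transthyretin it is a hypothesis I must test.

After checking that both groups were collected identically, I will run all thirty plasmas with each detector, using the same beads and including buffer blanks. I will keep the pair that separates the groups and leaves the volunteers near the blank, even if it is dimmer. The recombinant tube will serve only as a positive control, since its brightness cannot show whether a pair ignores native tetramer.

The new detector might also bind unfolded monomers. Before calling the signal aggregate, I will image pulled-down material at super-resolution and compare cluster sizes with denatured monomer.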